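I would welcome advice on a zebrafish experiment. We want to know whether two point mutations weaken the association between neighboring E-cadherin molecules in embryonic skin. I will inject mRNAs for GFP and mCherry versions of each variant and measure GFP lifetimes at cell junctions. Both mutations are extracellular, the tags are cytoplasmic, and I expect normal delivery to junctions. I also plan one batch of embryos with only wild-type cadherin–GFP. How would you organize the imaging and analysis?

The most important change is to add a GFP-only batch for each mutant. Your design assumes that all three fusions have the same lifetime without mCherry. A point-mutant fusion can be offset from wild type by a few tenths of a nanosecond, as much as FRET itself, even when the altered residue is far from the tag in sequence and the protein is delivered and works normally. I could not predict whether your cadherins will show this, so I would measure it.

Imagine a mutant whose donor drops from 2.6 to 2.3 ns through transfer. Its efficiency is about 12%, but against a wild-type baseline of 2.3 ns you would report no association. A mutant with a baseline shorter than wild type's would instead be credited with transfer it does not have.

Here is how I would proceed.

1. For every imaging day, inject each variant's GFP mRNA with and without its mCherry partner. Use the identical donor construct in both groups.
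2. Record junctional decays at the same stage, temperature and microscope settings. Include about ten GFP-only cells per variant, drawn from several embryos.
3. Compare the three baselines. Combine them only if any differences are small beside the lifetime change you hope to detect. Negative efficiencies would hint at a mismatch, but believable positive ones are no assurance of a match.
4. Calculate E = 1 − τDA/τD for each variant, taking τDA from its doubly labeled embryos and τD from its GFP-only siblings. Both must be amplitude-weighted. If you model entire decay curves, supply that variant's GFP-only curve.
5. Should a baseline differ, take an emission scan of that construct. Use it to correct any intensity-based FRET and to review the Förster radius before estimating separations.

Plan on six injection groups per session, and judge the two mutations by comparing their efficiencies with wild type's.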